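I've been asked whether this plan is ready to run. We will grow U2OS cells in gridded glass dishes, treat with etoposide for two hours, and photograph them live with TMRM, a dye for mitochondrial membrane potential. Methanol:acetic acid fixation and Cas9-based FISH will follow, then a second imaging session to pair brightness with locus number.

Finding the same cells twice is the obvious worry, but the grid handles that.

Two sessions do imply that processing erases the first signal, and such assumptions can be wrong when something holds a signal in place. The exon junction complex, clamped around RNA, withstands a detergent that strips looser partners. Likewise, although methanol:acetic acid largely abolishes subsequent histone staining, antibody staining completed on methanol-fixed cells can keep its focus counts without crosslinker. Labs differ on that, so anyone relying on it should check.

TMRM, however, has no anchor. It accumulates because of a voltage, and fixation destroys both the voltage and the membrane. The plan is ready: I'll image live, record the grid squares, fix, and return for the FISH spots.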